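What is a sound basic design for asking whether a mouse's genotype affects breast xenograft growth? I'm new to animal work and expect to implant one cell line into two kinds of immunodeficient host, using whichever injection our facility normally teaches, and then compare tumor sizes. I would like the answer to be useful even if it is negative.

Ask to learn both subcutaneous flank and fourth mammary fat pad implantation. A negative answer from one applies only there. For example, MDA-MB-231 reveals differences among Rag1-null strains in the flank but not detectably in the fat pad. The same cells reveal an effect of host stromal integrin α11 in the fat pad but not detectably under the skin.

Plan four groups, with each host implanted at each site and no animal used for both. This doubles the groups, so settle animal numbers with the host-by-site interaction in mind.

Make the sites comparable by using females of similar age, a shared cell suspension, and the same dose, implantation procedure and pain relief. Otherwise, an apparent effect of location could reflect sex or handling.

At the end, check where each tumor actually grew and weigh it, as caliper estimates can mislead in mammary tissue. Test the interaction and give the weight ratio between hosts, with its confidence interval, for each site. Word any negative finding as "no detectable effect in the flank" or "no detectable effect in the fat pad."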